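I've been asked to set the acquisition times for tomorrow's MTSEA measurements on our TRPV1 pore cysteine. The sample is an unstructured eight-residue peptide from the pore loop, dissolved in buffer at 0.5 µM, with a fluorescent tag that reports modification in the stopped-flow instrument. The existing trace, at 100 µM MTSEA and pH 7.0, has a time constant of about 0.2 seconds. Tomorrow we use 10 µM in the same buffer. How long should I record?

I should record for about 10 seconds, using ordinary bimolecular scaling. With τ = 1/(kC), the existing trace gives an apparent k of 1/(0.2 s × 0.0001 M), or 50,000 per molar per second. At 10 µM that predicts a time constant of 2 seconds, and five of those cover more than 99% of the reaction.

I would hesitate if this cysteine sat inside an intact channel. There, reagent may bind and then wait for a slow conformational change to expose the thiol. That puts a floor under the time constant, especially at millimolar concentrations, and dilution slows things much less than expected. I would then need several concentrations and an intercept before predicting anything.

But my sample is a short, unstructured peptide in solution. It has no pore to hold reagent and no gate to hide the cysteine. The pH is also unchanged, so the charged and thiolate fractions stay the same. MTSEA remains in twentyfold excess, which justifies a single-exponential fit. I'll make up fresh reagent and enter 10 seconds.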